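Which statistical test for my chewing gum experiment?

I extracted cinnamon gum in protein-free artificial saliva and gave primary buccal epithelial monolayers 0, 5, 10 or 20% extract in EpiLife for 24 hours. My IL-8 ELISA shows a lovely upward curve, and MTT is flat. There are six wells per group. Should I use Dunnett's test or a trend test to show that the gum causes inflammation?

Best answer: Neither test can separate gum from saliva, because you increased them together. Protein-free saliva can draw that curve unaided, reaching something like 15-fold at worst, with perfectly normal MTT. The size is uncertain across donors, so measure yours.

Plate a gum-free series of 0, 1, 2.5, 5, 10 and 20% saliva. Don't assume 5% is harmless. Run the ELISA neat, 1:5 and 1:25 so that high blanks stay readable. Decide from your control scatter how much change you will tolerate, then find the largest percentage where blank/medium meets that limit.

Suppose that is 2.5%. Dilute your extract in blank saliva and add every dilution at 2.5% final. Your gum effect is IL-8 with extract divided by IL-8 with 2.5% blank, and that blank becomes your Dunnett reference. Show pg/mL and blank/medium too.

If every percentage fails, extract into medium or pilot full-thickness tissue with mucin-and-enzyme saliva, where IL-8 appears steadier. Either way, check that a known inflammatory stimulus still works, and add donors.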